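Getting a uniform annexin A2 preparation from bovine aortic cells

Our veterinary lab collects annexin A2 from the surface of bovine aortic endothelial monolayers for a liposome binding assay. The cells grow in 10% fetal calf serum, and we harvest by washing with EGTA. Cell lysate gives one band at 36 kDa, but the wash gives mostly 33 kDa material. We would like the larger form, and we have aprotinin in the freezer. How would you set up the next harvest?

Aprotinin alone will probably disappoint you. It would address plasmin, which does trim the N-terminus of annexin A2. But in endothelial cultures with serum, most of the smaller form can be the work of a chymotrypsin-like enzyme. Its product is almost the same size as plasmin's, so a single band conceals two causes, and suppressing one leaves the other free to consume your protein.

Begin by clearing the old surface pool, since inhibitors cannot repair it. Give the monolayers 20 minutes at 4°C in Hank's solution lacking calcium and magnesium, with 10 mM EGTA.

The decisive step comes next. Feed them their normal medium with **both α2-antiplasmin at 0.66 µM and chymostatin at 30 µM**, present from the first minute, for up to 24 hours. Chymostatin does not last in water, so add it just before use. I would not substitute aprotinin, as its performance in the pair is untested.

Alongside the harvest, keep small wells with no inhibitor and with each one singly, and a separate unstripped set. Expect plasmin to show itself more clearly in the stripped wells.

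Collect with EGTA and run a gel that spreads out the 30–36 kDa region, with stripped-cell lysate marking intact protein. Use a C-terminal antibody that recognizes the bovine protein. Chymostatin alone may leave a slightly larger fragment and another near 31 kDa, while antiplasmin alone may change little or just sharpen the band. You want almost nothing beneath 36 kDa.

Also check serum and any supplement against a chromogenic chymotrypsin substrate, since even weak activity can count. Blocking plasmin can send more annexin A2 into the medium on membranes. To see this, spin the medium for 5 minutes at 2,000×g, spin that supernatant for 30 minutes at 17,000×g, and blot the pellet.

This recipe rests on qualitative blots of a single endothelial line, and serum is only the probable source of the enzyme. Verify it in your cells and with each serum lot.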